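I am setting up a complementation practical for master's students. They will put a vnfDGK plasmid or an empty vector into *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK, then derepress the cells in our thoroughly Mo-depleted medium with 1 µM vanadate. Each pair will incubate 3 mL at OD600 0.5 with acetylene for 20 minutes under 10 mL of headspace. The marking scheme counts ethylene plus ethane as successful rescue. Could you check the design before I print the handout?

Change the marking scheme, because the empty-vector cells may pass it. In this medium your recipient can produce about as much ethylene as the undeleted parent, with the same ethane proportion of around 0.6%. It builds up NifDK and retains its vanadium cofactor genes, so NifDK carrying FeV-co is a plausible source.

Rehearse the practical with both transformants, the parent and cell-free blanks, as this behaviour is not widely documented. For the empty vector, allow 1.8 nmol/min/mL at OD600 1. Your vials would then contain about 25 × 1.8 × 0.5 × 3 × 20 / 10 = 135 ppm ethylene and 0.8 ppm ethane. Choose standards covering both.

Have students confirm the constructs by PCR and blot for VnfK, VnfG and NifDK. This shows restored expression, although it does not prove restored function. For a functional test, use a recipient that also lacks nifDK, and check beforehand that its empty-vector signal matches the blanks.

If you keep the present strain, do not penalize an active control as poor sterile technique.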